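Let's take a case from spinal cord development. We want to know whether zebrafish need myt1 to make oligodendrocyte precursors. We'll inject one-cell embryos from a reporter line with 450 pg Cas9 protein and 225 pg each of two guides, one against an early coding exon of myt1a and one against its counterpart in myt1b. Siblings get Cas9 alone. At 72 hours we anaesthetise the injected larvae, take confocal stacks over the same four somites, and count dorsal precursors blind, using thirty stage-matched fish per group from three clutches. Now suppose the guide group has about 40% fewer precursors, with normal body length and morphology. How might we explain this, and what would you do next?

If this result eventually proved misleading, where would I look? I'd first think of mosaic editing, since some cells will retain working myt1. But that pulls the guide group towards normal. It could make 40% an underestimate, and it cannot create the deficit.

What Cas9 alone cannot reveal is damage from cutting, including off-target cuts. General toxicity would need to remove two fifths of these cells while sparing length and morphology in stage-matched fish, which seems unlikely. A specific off-target effect remains possible with one guide per gene, although I'd rank it below the intended edits.

I also notice that dorsal precursors arrive by migrating from the ventral cord, so the count reflects movement, division and survival as well as production. That affects the mechanism I can claim, without undermining the deficit.

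My reading is that myt1 is needed for normal dorsal precursor numbers at 72 hours, with the remaining cells possibly reflecting incomplete editing. Next I'd sequence both targets, repeat with independent guides alongside a control that cuts a neutral locus, and count ventral and dorsal precursors from about 48 to 96 hours. Fewer cells overall would support impaired production or survival, whereas ventral accumulation would indicate migration. Stable single and double mutants would then separate the paralogues.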